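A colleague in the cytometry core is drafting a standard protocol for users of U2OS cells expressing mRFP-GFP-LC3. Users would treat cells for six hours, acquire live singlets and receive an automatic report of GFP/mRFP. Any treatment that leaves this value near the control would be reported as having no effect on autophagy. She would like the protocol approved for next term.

The acquisition plan is sound, but the "no effect" verdict assumes that mRFP stays constant. With the related mCherry reporter in MCF-7 cells, six hours of starvation can reduce both colours almost equally, concealing real flux in the ratio. That outcome varies by laboratory and need not carry over to U2OS cells or mRFP, so the core should establish what its own line does.

Add a qualification run of fed and starved cells, each with and without 0.1 μM bafilomycin A1, examining green, red and their ratio at six hours.

If red is stable, retain the ratio and print both channels on every report, since users will bring new treatments. If a red decline flattens the ratio and bafilomycin prevents it, report each colour separately. Parallel treatment of U2OS cells expressing mRFP-GFP without LC3 is one practicable adjustment for nonspecific shifts. The template should calculate 1 − A/B, where A and B are the treated-to-matching-control mean intensities with and without LC3, respectively.

Approve the protocol once that run has determined which report to issue.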